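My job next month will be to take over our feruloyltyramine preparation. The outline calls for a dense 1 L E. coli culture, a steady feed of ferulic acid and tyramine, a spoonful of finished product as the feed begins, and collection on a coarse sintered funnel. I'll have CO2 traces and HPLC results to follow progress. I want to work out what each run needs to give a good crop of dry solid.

That spoonful stands out, because it seeds a broth that I must later filter. It should flatten the spike in dissolved product, but I should expect easier clogging, no better titer, and a respiration dip regardless. This has not been widely tested, so I could compare seeded and unseeded cultures, harvested together and timed immediately in equal volumes through identical funnels. I would need good flow and a higher titer to justify seeds. Without that result, I'll cross out the spoonful, let precipitation start unaided, and filter on harvest day.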